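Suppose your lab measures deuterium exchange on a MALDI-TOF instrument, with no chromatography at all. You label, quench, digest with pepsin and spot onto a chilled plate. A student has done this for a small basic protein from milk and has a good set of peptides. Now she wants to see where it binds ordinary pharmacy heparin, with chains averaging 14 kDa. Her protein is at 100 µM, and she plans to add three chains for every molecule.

She should turn that around and begin with five proteins for every chain. Why give up saturation? Each chain has room for several proteins and may draw them into aggregates. Even at one to one, the entire protein can look protected while its peptides fade from the spectrum. That is solution chemistry, so changing the ion source won't rescue her.

Take micromolar protein times chain mass in kilodaltons, over a thousand times the ratio. She gets 0.28 mg/mL heparin for five to one, and 0.70 for two to one. She prepares both, plus protein alone, and confirms binding in her labeling buffer.

Next she labels for thirty seconds or less, before a partial footprint washes out, and compares uptake, envelopes and coverage. She keeps the least heparin that repeatably protects a distinct region. Protection everywhere means use less, and no change means edge upward. A positive patch that responds first and strengthens with dose is her candidate for mutagenesis.

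Laboratories disagree about how general this behavior is, so run that pilot on your own protein.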